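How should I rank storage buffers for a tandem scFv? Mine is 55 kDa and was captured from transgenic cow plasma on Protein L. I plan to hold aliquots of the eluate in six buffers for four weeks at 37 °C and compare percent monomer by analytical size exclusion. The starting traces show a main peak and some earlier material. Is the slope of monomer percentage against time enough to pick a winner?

That slope only describes your protein if the peaks are your protein. Whatever the vendor's chart says, Protein L eluates from cow plasma can include bovine IgG and albumin–product complexes, which you would score as oligomers. They can also include kappa chains near 50 kDa, which you would score as monomer. Your ranking could partly reflect how contaminants age.

Clean up before starting the clock. Exchange into PBS at pH 7.2, apply to Protein G and **keep what runs through**. Most IgG sticks, while a fragment lacking Fc normally passes. Verify product recovery, and use an IgG ELISA to calculate removal as 1 − (mass after / mass before).

Next, fractionate on Superdex 200 and load about 500 ng per fraction on a nonreducing 8% gel for silver staining. A 50 kDa band that becomes 25 kDa when reduced suggests light-chain dimers. Identify albumin and product by blot, then use only the cleanest monomer fractions.

These contaminants are known from just one construct, so let your own gels decide. Then compare slopes, tracking absolute monomer area as well to catch precipitation.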